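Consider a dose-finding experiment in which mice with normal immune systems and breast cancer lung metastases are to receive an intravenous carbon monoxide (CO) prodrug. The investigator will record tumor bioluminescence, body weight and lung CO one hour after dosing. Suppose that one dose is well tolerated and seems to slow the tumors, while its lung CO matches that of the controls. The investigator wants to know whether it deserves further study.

A lung CO reading combines the gas that the animal makes itself with whatever remains from the drug at sampling.

**1. Does an unchanged reading show that the dose is inactive?**

No. In such mice, a prodrug can slow tumor growth without measurably raising lung CO at one hour. The likely reason is that natural CO, which differs between animals by 1–2 pmol/mg, conceals a small, short-lived addition.

**2. How many mice would it take to detect a small rise?**

Each group needs about 16×(standard deviation/difference)². With a standard deviation of 1.5 pmol/mg and a rise of 1 pmol/mg, that is 36, far more than the six or so in a pilot group.

**3. What should settle the matter?**

Use tolerability and tumor growth against the matched CO-depleted product, which controls for the rest of the molecule. Estimate the treated-minus-control slope of log bioluminescence over time, allowing for repeated measurements of each mouse. If the slowing is meaningful and the whole 95% confidence interval is negative, advance this dose despite its unchanged CO.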